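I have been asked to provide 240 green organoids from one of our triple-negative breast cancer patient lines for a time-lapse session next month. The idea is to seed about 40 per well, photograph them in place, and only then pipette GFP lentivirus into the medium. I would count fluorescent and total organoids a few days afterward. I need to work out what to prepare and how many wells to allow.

The choice that matters most is the gel. My habit would be plain Matrigel domes, but once those have set, they keep the vector from being delivered, and I would get almost no green organoids. Transducing in suspension would get around that, but my photographs have to come first. So I will embed in Matrigel mixed 1:1 with 0.5 wt% alginate microgels, where roughly nine in ten of these organoids label. That may be down to easier diffusion, little binding to alginate or simply less Matrigel.

The microgels take three nights, so I should start early.

On the first day, I will prepare 0.5 wt% alginate with 0.1 wt% calcium carbonate, add pure acetic acid drop by drop at 1:500, and leave it stirring at 1,000 rpm overnight.

On the second, I will blend it for 60 seconds, pass it through a 100 µm strainer and spin for 20 minutes at 20,000g. The pellet spends that night neutralizing in medium with 2 mM NaOH.

On the third, I will exchange it into medium buffered with HEPES and bicarbonate for one more night.

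On the fourth, I will pellet again, mix the packed slurry with an equal volume of Matrigel at 4 °C, seed the organoids and give the gel 5–10 minutes at 37 °C. I won't raise the alginate, because 1 wt% microgels or a 2:1 ratio makes mouse intestinal crypts shorter and wider. After the photographs, the vector goes into the medium overnight.

The well count is the organoids needed divided by the product of organoids per well and positive fraction. Taking 0.8, I get 240 ÷ (40 × 0.8) = 7.5, which rounds up to eight. A green organoid can contain dark cells, but this job only needs whole organoids to be visible.

I will titrate the dose in a few spare composite wells, then seed eight for the session.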